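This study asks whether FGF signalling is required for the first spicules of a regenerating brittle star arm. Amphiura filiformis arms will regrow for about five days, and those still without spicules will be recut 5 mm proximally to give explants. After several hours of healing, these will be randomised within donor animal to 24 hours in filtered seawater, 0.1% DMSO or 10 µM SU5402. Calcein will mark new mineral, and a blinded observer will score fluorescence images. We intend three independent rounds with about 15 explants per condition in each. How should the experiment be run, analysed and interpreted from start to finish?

Let's start with what glows. Calcein is incorporated into growing calcium carbonate, so it reports mineral deposition, including on old ossicles in the stump. Those, or tissue autofluorescence, could make an explant with no new spicules look positive. However, new spicules are discrete, birefringent objects beyond the original amputation plane. If we wash well, score only that region and check under polarised light, this error should be small.

Next, what could remove the signal? A dying or stalled explant would make no spicules either. Healing before randomisation and the DMSO arm cover the surgery and solvent, while tissue integrity, podial movement and continued EdU incorporation would argue against general poisoning. Wholesale toxicity seems unlikely in 24 hours, though we should check.

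Now suppose FGF played no part. We would expect similar spicule formation in all three groups, unless SU5402 hit something else. It can inhibit VEGF receptors, which matter in echinoderm skeleton formation, so this is a credible limit on naming the pathway, although it leaves the treatment comparison valid.

So we can run the design as planned. We confirm that spicules are absent at allocation, keep explants in separate wells at the animals' holding temperature, and give all groups identical calcein exposure, protected from light. After 24 hours we wash, image at fixed settings and score spicule presence, with counts secondary and deaths reported separately. We compare SU5402 with DMSO by logistic regression accounting for donor and round, using seawater to check the solvent. Most controls must form spicules for a round to be informative, and washing out some treated explants will show whether they recover. The likeliest result is far fewer spicules in viable treated explants, supporting a requirement for SU5402-sensitive signalling, consistent with FGF. A more selective FGFR inhibitor, alongside a VEGFR inhibitor such as axitinib, would firm up that attribution.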